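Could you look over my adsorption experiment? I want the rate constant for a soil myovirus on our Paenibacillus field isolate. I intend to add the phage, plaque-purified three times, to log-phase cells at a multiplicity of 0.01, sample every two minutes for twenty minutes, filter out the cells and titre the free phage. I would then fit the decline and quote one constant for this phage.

Your sampling scheme is fine, but establish what is in the lysate before fitting. Three rounds of purification have left two unrelated phages together in a soil myovirus stock from a host much like yours. Plaque counts would add such phages together, so the slope might describe neither.

First, sequence the batch you will use and assemble the entire read set without a reference. Unrelated phages resolve into separate genomes at more than 100-fold coverage apiece. Look through all well-covered contigs and check the reads wherever the assembly seems odd.

If you see a lone phage genome without mixed bases, proceed. Plot ln(P/P₀) against time, where P is free phage and P₀ its starting titre. Then k = −slope/N, with N in cells per millilitre.

If you see another genome or mixed bases, attempt to grow each member from a plaque that PCR shows contains only that member, on a host carrying neither. Verify those stocks and rerun the time course.

Book the sequencing now, and record any earlier k under the lysate's batch number.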